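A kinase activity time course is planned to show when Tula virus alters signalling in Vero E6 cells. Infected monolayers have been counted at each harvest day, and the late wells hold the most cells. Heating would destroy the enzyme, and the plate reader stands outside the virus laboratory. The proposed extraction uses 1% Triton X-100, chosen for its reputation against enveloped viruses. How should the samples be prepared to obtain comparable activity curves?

Start with 0.5% NP-40 for 30 minutes, and validate it on infected cells before any plate leaves. The procedure follows from how a lysate arises.

Detergent added to free virus meets little material. In a monolayer it also meets abundant membrane, protein and DNA, which might consume it or shelter virus. That explanation is untested, but Triton and even unheated 1% SDS can leave hantavirus-infected cells infectious. Harshness is therefore no guide, and NP-40's own support is thin.

Since cells may matter, test replicate late wells in the smallest volume of complete buffer. Since detergent harms indicator cells, dilute and ultrafilter twice at 100 kDa. Since filters can lose virus or retain micelles, require growth from identically processed saline-treated infected cells and from processed uninfected lysate spiked with a little virus.

Rare survivors need time and cause little visible damage, so culture the retained material for at least 7–9 days, then assay supernatants by immunostained plaques. Any positive replicate means failure. Once the buffer passes and receives biosafety approval, use it for every time point.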